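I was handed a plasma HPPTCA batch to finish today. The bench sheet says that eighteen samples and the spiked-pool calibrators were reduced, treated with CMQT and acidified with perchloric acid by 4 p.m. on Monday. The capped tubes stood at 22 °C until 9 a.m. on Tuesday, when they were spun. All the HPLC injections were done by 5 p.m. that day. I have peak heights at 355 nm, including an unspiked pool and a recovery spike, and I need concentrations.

These peaks come from CMQT left in the tube reacting with HPPTCA once the acid is in, probably because acid opens the ring that holds its sulfur. That takes roughly five hours at room temperature, after which the signal is steady for at least 48 hours. I would worry if anything had been injected early or chilled straight after acidification. Underdeveloped samples would read low, underdeveloped calibrators would push results high, and cysteine would look normal either way.

Monday at four to Tuesday at nine is seventeen hours at 22 °C, with acid and label both present. The last injection came within twenty-five hours. Every tube, including the calibrators, was therefore measured on the plateau, and I can use an ordinary calibration.

I will subtract the unspiked pool's height from the calibrator heights, fit those against added concentration, and read the eighteen samples from the line. For percentage recovery, I will divide the difference between spiked and unspiked results by the concentration added and multiply by 100. If the fit and recovery pass, I will report the values as calculated.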